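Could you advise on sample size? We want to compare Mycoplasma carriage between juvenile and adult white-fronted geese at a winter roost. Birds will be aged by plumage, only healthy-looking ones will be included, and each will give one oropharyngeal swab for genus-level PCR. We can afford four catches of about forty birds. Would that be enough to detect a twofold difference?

A power calculation treats a positive test as a stand-in for a carrier, so first ask whether your specimen comes from the tissue that carriers have colonised. If it doesn't, most are scored as negative. Adding animals then only sharpens the estimate of the wrong quantity.

In geese, the oropharynx is such a specimen, since their mycoplasmas are chiefly cloacal. Your 160 birds might give only a few positives in each age class. A real twofold difference would probably go unseen, and you could report low carriage at all ages in a flock full of carriers.

Change to cloacal swabs before fixing the numbers. Cloacal carriage can be common in wild geese that look perfectly well. Gently rotate a sterile synthetic swab against the wall, 1–2 cm inside the vent, freeze it in preservative that day, and run an internal amplification control with the PCR. Existing estimates are thin and come mostly from dead birds, so treat the first catch as a pilot. Use its cloacal positive rate and its ratio of juveniles to adults to calculate how many more catches you need.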